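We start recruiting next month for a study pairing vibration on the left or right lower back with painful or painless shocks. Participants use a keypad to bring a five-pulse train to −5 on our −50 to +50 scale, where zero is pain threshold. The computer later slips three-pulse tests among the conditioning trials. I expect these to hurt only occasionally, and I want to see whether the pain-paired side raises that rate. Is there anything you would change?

The keypad stands out, because participants control calibration but have the tests imposed on them. That shift can outweigh both your safety margins, so around three quarters of tests may hurt. Pilot the actual mixed sequence, aiming for about half of test ratings above zero across sides. If you get too many, try two pulses or a −10 target. These fixes are untested, so repeat the pilot and check that the painful shocks remain painful. Further keypad calibration will not remove the bias, and ratings can rise even as people select higher currents.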